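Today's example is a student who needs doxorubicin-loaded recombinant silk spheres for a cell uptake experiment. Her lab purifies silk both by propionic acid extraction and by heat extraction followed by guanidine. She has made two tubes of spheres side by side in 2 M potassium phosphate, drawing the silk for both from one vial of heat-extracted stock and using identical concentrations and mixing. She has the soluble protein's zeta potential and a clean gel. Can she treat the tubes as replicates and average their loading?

She should treat them as replicates and run the ordinary loading assay. From each tube, she incubates 1 mg of spheres overnight in 1 ml of 25 µg/ml aqueous doxorubicin and spins them down. She subtracts the supernatant concentration from the initial concentration, multiplies by the volume, and divides by the sphere mass. Then she reports both values and their mean.

When would you hesitate to average? You would hesitate if the tubes held silk purified in different ways. Acid-extracted silk that has never met guanidine can assemble into more negative spheres that take up more cationic drug, even when it is the less negative protein in solution. You would then have to characterize each kind of sphere separately.

But look at where her silk came from. One vial supplied both tubes, so they share a purification history and a starting conformation, and they were assembled alike. The lab's other route plays no part here. She needs no extra treatment or structural comparison, and her average will describe spheres made from that stock.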